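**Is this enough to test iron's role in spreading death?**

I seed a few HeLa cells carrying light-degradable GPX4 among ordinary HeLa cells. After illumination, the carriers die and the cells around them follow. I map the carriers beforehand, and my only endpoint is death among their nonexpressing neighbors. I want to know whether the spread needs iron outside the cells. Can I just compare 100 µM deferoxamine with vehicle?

**Best answer:** Yes, that comparison suits your question.

Deferoxamine causes trouble when people ask whether the light-triggered cells themselves need iron. It passes through membranes poorly, so those cells may keep dying even after a preincubation of several hours. Their iron dependence is tested with something permeable, such as 100 µM 2,2′-bipyridyl. You are scoring only neighbors and asking about extracellular iron, which deferoxamine reaches easily.

Add it before the light and keep it in the medium. Plot percent neighbor death over time, then compare the area under that curve with vehicle. Use your map to verify that the carriers still die, since otherwise there would be nothing to spread. An unlit deferoxamine well will reveal any toxicity from the drug.

If carriers die while neighbors survive, that supports a requirement for extracellular iron in spread, although the location is inferred from the drug's permeability. The evidence for this pattern is narrow and not every lab agrees, so make sure it repeats in independent platings of your cells.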